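Dear student,

The enzyme β-galactosidase turns a colourless test solution yellow, so microbiologists use it to report when a bacterial gene switches on. Under oxidants, the colour can understate the response, probably because they damage the enzyme or hinder its manufacture. A strong inducer then looks feeble.

Soil scientists have a similar difficulty when judging decomposition by carbon dioxide. Adding sugar can reduce the gas coming from old organic matter while nitrogen release rises, possibly because microbes burn the sugar and keep dismantling the old material for its nitrogen.

In both, a living intermediary stands between event and instrument, and the treatment reaches that intermediary too. Now to your project.

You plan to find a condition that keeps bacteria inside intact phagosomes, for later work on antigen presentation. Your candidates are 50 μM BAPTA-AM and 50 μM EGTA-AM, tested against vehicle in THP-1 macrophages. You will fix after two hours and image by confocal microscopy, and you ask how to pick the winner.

Your intermediary is the macrophage, which must bring a marker to each broken membrane. That delivery corresponds to making the enzyme or exhaling the gas, and chelation to the oxidant or sugar. A candidate that merely stopped delivery would win your contest, and you would build the later work on ruptured phagosomes.

With galectin-8, this is just what happens. Its recruitment seems to require a quick, local leak of calcium, by an unknown mechanism. BAPTA-AM all but removes the staining while damage continues or worsens, whereas the slower EGTA-AM spares it.

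Please rank the conditions by galectin-3, which is still recruited. Pilot for a clear, unsaturated vehicle response, count positive compartments per cell, and subtract each condition's uninfected value. Record galectin-8 as a separate response, and never pool the two. Since galectin-3 can overlook small holes, accept a winner only if it also reduces the escape of preloaded dextran.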